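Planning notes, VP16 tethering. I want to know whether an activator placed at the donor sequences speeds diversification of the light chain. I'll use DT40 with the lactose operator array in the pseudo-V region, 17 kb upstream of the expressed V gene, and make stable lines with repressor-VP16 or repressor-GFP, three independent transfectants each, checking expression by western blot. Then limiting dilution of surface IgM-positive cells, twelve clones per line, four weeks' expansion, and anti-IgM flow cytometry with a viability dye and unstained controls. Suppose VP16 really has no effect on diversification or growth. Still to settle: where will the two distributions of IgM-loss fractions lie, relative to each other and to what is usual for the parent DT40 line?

If I ended up with a misleading baseline despite good westerns and clean staining, where would I look? The first candidate is the operator array, because both arms carry it and neither can reveal its effect. Repressor-bound repeats can impede replication or alter nearby chromatin. But any such effect is shared, so it would move both distributions together. To hide an effect of VP16, it would have to nearly abolish diversification or saturate the assay. The array is 17 kb from the expressed gene, and leaves its promoter, its enhancers and the supply of AID intact. A modest shift is possible, but I see little reason to expect a large one.

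The other candidate is variation inherited from the founder cells. DT40 sublines can differ in AID expression, and an unusual transfectant would pass its rate to all twelve subclones. Three independent transfectants per construct should expose that as one odd line, and a consistent false difference is unlikely. Within a line, an early loss event will occasionally give a clone with a very large negative fraction, which is expected and barely moves the median.

I also need to keep the usual scale in mind. With the pseudo-V donors present, most diversification is gene conversion that preserves the reading frame, so only a minority of events remove surface IgM. Low loss fractions would not mean that the locus had stopped diversifying.

I therefore expect the VP16 and GFP distributions to overlap broadly, with a ratio of medians near one, and both to lie around the usual range for IgM-positive parental DT40. As a rough estimate, that means medians of a few tenths of a percent to about one percent after four weeks, with a right-hand tail of occasional high clones. The planned comparison is sound.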